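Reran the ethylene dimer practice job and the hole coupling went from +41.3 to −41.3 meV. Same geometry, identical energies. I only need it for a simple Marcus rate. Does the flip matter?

No, the Marcus rate depends on the coupling squared, so both runs give exactly the same answer. The overall sign of each orbital or state is arbitrary, and tiny numerical differences between runs can flip one, which flips the coupling too. Report the magnitude, 41.3 meV, and enter it as 0.0413 eV if your other energies are in eV.

Signs only matter when you combine couplings, such as adding interfering pathways or building a Hamiltonian for several molecules, where you need a consistent phase convention.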